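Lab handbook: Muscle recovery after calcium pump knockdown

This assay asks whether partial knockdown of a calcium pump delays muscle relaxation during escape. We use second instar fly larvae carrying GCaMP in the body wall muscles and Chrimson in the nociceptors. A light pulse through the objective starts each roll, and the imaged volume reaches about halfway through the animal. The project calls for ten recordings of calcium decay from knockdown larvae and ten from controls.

Most people would first record ten rolls per genotype and measure whatever fades. That leaves only about two true views of relaxation in each group. Larvae roll toward the side receiving nociceptive input, so roughly four rolls in five show the illuminated muscles shortening into the C-bend, while relaxation happens out of sight.

1. **Settle the trigger before setting up crosses.** This matters most, because it appears to select the visible phase. Activating the downstream Goro command neurons can give both views, possibly by bypassing information about stimulus location. If you keep the nociceptor trigger, schedule about sixty rolls per genotype.
2. **Run a pilot in both genotypes.** The expected ratio rests on limited evidence, and you cannot assume it for Goro activation or uniform light.
3. **Acquire about 60 frames per second.** A rotation lasts only around 1.6 seconds.
4. **Log direction and visible phase separately.** Directions can be balanced while phases are lopsided. Report counts before exclusions, and analyze the two views apart.
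5. **Require both brightening and shortening to call a muscle active.** Movement alone can change brightness. Track ΔF/F in a few identifiable muscles to confirm that it rises toward the bend.
6. **Align rolls with phase = (t − t0)/T.** Here t0 is when the ventral midline of a middle segment is centered, and T is the time until it is centered again. This makes fast and slow rolls comparable.
7. **Take onsets from contracting views and decay from relaxing views.** Muscles blur together inside the bend, so losing sight of one does not mean it has switched off.
8. **Check the pattern in controls to catch scoring errors.** Homologous muscles should activate almost together across segments, progressing ventral to dorsal on one side and dorsal to ventral on the other. Opposite directions should mirror each other.
9. **Record silent muscles as undetected in that phase.** Transverse muscles, for instance, may brighten only near the stretched side.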